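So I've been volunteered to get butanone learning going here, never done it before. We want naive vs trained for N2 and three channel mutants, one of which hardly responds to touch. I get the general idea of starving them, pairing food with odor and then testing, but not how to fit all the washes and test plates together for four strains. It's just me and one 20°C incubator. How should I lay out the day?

Stagger the strains 20 minutes apart, starting at 9:00, 9:20, 9:40 and 10:00. Bleach three days earlier for about 1,500 young adults each, and prelabel 24 test plates (three naive and three trained per strain).

At 9:00, wash the first strain three times in M9, settling by gravity. Test some immediately as naive and starve the rest in M9 for an hour. Around 10:20, move those to seeded plates with 2 µl of 10% butanone in ethanol inside the lid. After an hour, wash and test them. The other strains follow at their offsets, finishing around 1:40.

For tests, spot 1 µl of 10% butanone opposite 1 µl of ethanol, each with 1 µl of 1 M azide, and give 100 to 200 worms an hour. Refrigerate finished plates and count that afternoon. Learning is the trained index minus the naive index.

Keep conditioning plates sealed in a box in the incubator and run all tests on a steady bench, so stray vapor can't reach naive worms. Touch mutants can be sluggish, so record worms left at the origin before calling anything a learning defect.

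Rehearse with N2 first, and wash and plate some of the touch mutant too. It may clump, as mec-4 does, and start late while the odor fades. If so, give all naive and trained plates the same wait to disperse, about 15 minutes, before spotting odor, then add azide about 5 minutes later. Wait no longer than needed, since memory fades too.

Then run at least three days, rotating strain order. If the overlapping steps are too tight, run N2 plus one mutant per session.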